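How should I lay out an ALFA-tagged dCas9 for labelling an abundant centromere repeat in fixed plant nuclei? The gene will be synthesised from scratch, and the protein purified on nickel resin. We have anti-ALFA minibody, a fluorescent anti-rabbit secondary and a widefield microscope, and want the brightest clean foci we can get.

You are choosing how many detector sites to hang on a working protein. Such choices can go wrong in both directions: a few sites may be too crowded to help, while very many may hinder the protein.

Here the sites are ALFA tags, and the instinct to protect dCas9 with three per end would sacrifice about half the available signal. The useful range has to be known, since it can't be deduced.

With minibody plus secondary, brightness tracks copy number almost proportionally from three to twelve in total. Six per end thus give about double the signal of three per end, whereas twelve per end label more weakly with higher background. Short linkers bring no measurable gain. Order the best tested layout: six tags, dCas9, six tags and the histidine tag, with five-residue glycine-serine linkers between copies simply to match that design.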